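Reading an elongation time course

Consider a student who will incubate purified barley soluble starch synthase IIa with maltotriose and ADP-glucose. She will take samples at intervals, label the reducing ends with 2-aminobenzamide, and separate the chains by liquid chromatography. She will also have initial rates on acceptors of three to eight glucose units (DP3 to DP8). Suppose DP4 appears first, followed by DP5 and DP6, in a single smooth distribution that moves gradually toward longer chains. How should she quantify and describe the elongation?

This is the ordinary pattern of distributive elongation, in which an enzyme adds one glucose and releases the chain. Each product rejoins the pool of acceptors, so successive lengths appear in order.

Such a reading can be premature with barley granule-bound starch synthase in solution. Its products look similar through DP6, but DP7 then accumulates and a long tail develops, so an early sample gives an incomplete picture. The student's enzyme, however, is soluble synthase IIa. The distributive model suits it, as it does barley soluble synthases I and IIIb, and the standard analysis applies.

1. Integrate the peaks. Each chain carries one label at its reducing end, so fluorescence area measures the number of chains.

2. Divide each area by the summed glucan peak area and multiply by the starting acceptor concentration. This gives c(n), the concentration at length n, since elongation leaves the number of chains unchanged.

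3. Calculate the glucose incorporated in each sample as the sum of (n − 3)c(n), less the corresponding value for the starting material.

4. Divide each measured initial rate by the rate on maltotriose to obtain the relative rate k(n). If the calculation needs longer chains than were assayed, state the rates assumed for them.

5. Starting from the initial composition, numerically integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). The first term counts chains arriving from the next shorter length, and the second counts chains extended further. Maltotriose has only the loss term.

6. For each sample, take the calculated profile with the same glucose incorporation and plot it over the measured one. Matching in this way removes the need to know the absolute enzyme activity throughout the incubation.

The planned measurements supply everything required. The student should present the profiles with the relative rates and describe the elongation as distributive.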